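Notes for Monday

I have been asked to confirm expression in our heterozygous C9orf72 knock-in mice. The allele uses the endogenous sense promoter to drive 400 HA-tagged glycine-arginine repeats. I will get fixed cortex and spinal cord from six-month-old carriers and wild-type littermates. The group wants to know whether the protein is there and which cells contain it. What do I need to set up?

When would staining mislead me? With proline-arginine repeats in this design, the protein can be present while both tag and repeat antibodies show nothing, for reasons still unsettled. That would call for an immunoassay on denatured lysate.

But these mice make glycine-arginine, which stains clearly for HA at this locus and length. Ordinary immunofluorescence answers both questions, and I expect neuronal, cytoplasmic signal. I will use anti-HA 3F10 at 1:100 with a neuronal marker, image carriers and wild types at identical settings, and report expression and location from the sections.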